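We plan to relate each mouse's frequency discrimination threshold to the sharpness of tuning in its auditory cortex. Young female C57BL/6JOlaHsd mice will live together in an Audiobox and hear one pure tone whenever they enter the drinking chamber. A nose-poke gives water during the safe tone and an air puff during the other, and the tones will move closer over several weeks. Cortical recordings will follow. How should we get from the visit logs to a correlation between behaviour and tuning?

Start with how a visit becomes a score. Withholding a poke is a hit with the punished tone and a false alarm with the safe tone. Yet even before any puffs, roughly a third of safe visits have no poke. Most of these are very brief, and many are probably not attempts to drink.

Suppose a fraction q of visits would be pokeless with either tone, while the rest have hit rate h and false-alarm rate f. Counting everything gives:

H = q + (1 − q)h

F = q + (1 − q)f

Both rates move toward one, compressing d′ = z(H) − z(F), where z is the inverse normal cumulative distribution. For illustration, with h = 0.9 and f = 0.1, raising q from zero to 0.3 lowers d′ from about 2.6 to 1.8. Lower d′ means a higher threshold, so differences in q between mice could enter your correlation as apparent differences in hearing.

Duration offers an imperfect way to separate these visits. Brief visits take a larger share with the punished tone, so some are probably real avoidance, and a filtered threshold is not necessarily more accurate. This leads to the following procedure.

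1. Plot pre-conditioning visit durations and look for a sharp, brief, pokeless peak. If brief visits are essentially absent, count everything.
2. Set the cutoff from the peak before calculating d′, starting with 2 s for a peak at 2 s.
3. Remove all visits at or below it, whatever their tone or response.
4. Calculate filtered and unfiltered thresholds at the same d′ criterion, then try neighbouring cutoffs.
5. Compare each mouse's brief pokeless share, by tone and difficulty, with its pre-conditioning share. A punished-tone excess suggests discarded hits. A safe-tone rise suggests discarded real false alarms, which can inflate d′.

Correlate cortical tuning with both sets of thresholds, and report both results alongside each tone's excluded share.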